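Seeing nearly every expected compound in a mass spectrometry run, a hurried chemist might decide that the software has lost nothing. On some instruments, however, its default intensity filter keeps each compound's main signal while deleting the fainter companions needed to work out its mass.

A similar false comfort awaits those who clock rotating proteins by filming attached beads. Selecting obvious circles can favour slow motors, yet the resulting curves look perfectly respectable. Each filter recognises the conspicuous version of a real signal, and its output gives little hint of the remainder.

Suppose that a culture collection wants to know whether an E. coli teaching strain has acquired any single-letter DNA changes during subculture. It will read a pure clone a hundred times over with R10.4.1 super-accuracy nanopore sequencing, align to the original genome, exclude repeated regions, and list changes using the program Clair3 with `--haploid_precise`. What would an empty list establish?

Here too, a signal must look right to be listed. The setting rejects anything Clair3 labels heterozygous, meaning that two versions of a letter seem present. For reasons still unknown, some real changes receive that label, even though, unlike the chemist's lost signals, they are strongly supported. An empty list could thus certify an altered strain as unchanged.

Accepting all the rejects would add more falsehoods than discoveries. The collection should have a second program, such as BCFtools, nominate changes independently, then count the letters at every position that either program proposes. A change needs a clear majority on both DNA strands, and anything less is recorded as unknown. Repeated regions should also stay in the search wherever the long reads align uniquely and at normal depth.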